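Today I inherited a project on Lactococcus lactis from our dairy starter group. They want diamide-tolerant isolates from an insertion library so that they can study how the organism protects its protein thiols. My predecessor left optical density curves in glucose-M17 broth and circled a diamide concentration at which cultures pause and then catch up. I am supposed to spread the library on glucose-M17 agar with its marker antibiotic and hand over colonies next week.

Titrate on agar before committing the library. I will try 0, 0.025, 0.05, 0.1, 0.15 and 0.2 times the circled concentration, using fresh plates and my intended pretreatment, antibiotic and inoculum, then keep the dose giving distinct colonies without satellites.

Catching up in broth probably depends on cells jointly depleting diamide, which an isolated cell cannot manage against diffusion. The circled dose could therefore suppress even my tolerant mutants. One tenth is only a starting guess borrowed from Bacillus, and the window may be narrow. If growth appears solely without diamide, I will shift the series downward.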